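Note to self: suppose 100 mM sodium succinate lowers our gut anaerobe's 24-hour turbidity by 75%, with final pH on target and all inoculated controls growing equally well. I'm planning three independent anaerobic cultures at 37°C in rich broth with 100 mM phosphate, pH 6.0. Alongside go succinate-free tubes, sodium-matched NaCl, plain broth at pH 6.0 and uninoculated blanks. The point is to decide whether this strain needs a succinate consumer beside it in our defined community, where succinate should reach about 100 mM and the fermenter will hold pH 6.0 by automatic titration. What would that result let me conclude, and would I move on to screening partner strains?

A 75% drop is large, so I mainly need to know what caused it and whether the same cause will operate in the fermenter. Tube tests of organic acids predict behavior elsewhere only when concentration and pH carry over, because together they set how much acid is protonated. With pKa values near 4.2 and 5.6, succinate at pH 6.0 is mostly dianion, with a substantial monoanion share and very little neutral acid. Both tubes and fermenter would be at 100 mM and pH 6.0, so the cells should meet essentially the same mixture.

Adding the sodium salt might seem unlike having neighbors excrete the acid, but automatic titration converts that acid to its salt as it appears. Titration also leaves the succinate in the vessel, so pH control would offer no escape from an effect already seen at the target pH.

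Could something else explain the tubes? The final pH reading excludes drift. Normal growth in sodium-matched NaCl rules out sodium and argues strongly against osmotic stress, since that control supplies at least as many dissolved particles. That leaves the phosphate. Equal growth in plain and buffered broth clears it when succinate is absent, but I would never have seen succinate acting without it. The fermenter won't need 100 mM buffer, so the condition I most care about is missing from my design. I have no way to infer its outcome from the others.

Experimental evidence, though slight, gives reason to take this seriously. Phosphate at this strength can make succinate strongly inhibitory near pH 6 even when neither hinders growth separately. Total ionic strength may be involved, and matching sodium does not match that, but the cause has not been established.

I would conclude only that succinate inhibits in this buffer, and postpone screening. First I would compare zero and 100 mM succinate at each of 0, 10 and 100 mM added phosphate, in three independent cultures starting at pH 6.0. If final pH drifts by more than about 0.3 units in the weaker buffers, I would repeat those under titration. Only inhibition that survives removing the strong buffer would send me looking for a partner.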